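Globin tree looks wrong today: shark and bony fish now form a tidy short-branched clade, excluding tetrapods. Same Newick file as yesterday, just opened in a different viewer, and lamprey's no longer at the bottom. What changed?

Almost certainly only the rooting changed. Most inferred trees are unrooted, and your new viewer has probably rooted this one elsewhere, perhaps at the midpoint. A root on the tetrapod side makes the fishes look like a clade.

- Reroot on the branch leading to lamprey and turn off automatic midpoint rooting. For a single orthologous globin, you should see sharks splitting off next, then bony fish and tetrapods as sisters.
- If shark and bony fish still pair up, that grouping was in yesterday's file too, disguised by the tip order. Check its support and whether you've mixed alpha, beta or other globins.

Export the rerooted Newick so the root is saved, and check that support values stayed on the right branches.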